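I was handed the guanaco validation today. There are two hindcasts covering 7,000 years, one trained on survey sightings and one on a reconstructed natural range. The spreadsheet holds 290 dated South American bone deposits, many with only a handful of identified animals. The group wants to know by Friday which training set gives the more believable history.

My instinct is to discard the short lists, since they could easily have missed guanaco. But that also changes where I am testing. If rich deposits sit mainly in predicted habitat, I will lose easy true negatives and some missed presences. Specificity and AUC could drop as sensitivity and precision rise. TSS, which is sensitivity plus specificity minus one, drops if the loss outweighs the gain.

That expectation rests on little evidence, so I will check. After fixing thresholds on modern data and placing records in every slice their dates overlap, I will compare how often rich and poor deposits are predicted suitable, keeping presences and absences apart.

The filter's real job is to show whether the winner changes. I will start with everything and step the minimum up towards ten species, logging counts and prevalence and stopping if either class thins out. Within each cutoff I will favour sensitivity, F2 and Sørensen, checking overprediction against modern fit, fossil TSS and AUC, and a guanaco-everywhere baseline. I must also ask whether that reconstructed range used these bones.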